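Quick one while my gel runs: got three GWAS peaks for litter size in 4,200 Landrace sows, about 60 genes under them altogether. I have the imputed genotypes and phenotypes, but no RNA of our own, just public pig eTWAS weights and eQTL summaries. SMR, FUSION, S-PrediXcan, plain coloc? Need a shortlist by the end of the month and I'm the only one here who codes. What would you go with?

I'd use S-PrediXcan, followed by coloc on the genes under your three peaks. S-PrediXcan is quick if your weights are already in PredictDB format, and coloc helps weed out genes that are only associated through LD, which is extensive in Landrace. If the weights are in FUSION format, use FUSION with your own sows as the LD reference. SMR with HEIDI is a reasonable alternative if the eQTLs come ready formatted for it, but running all four adds little.

Spend the first couple of days matching genome build, variant IDs and effect alleles, then check what fraction of model SNPs gets used. I'd investigate anything below about 80%. Choose tissues beforehand, starting with ovary, uterus, pituitary and hypothalamus, and add one well-sampled tissue, since reproductive panels tend to be small.

Run coloc.abf on all shared SNPs within about 1 Mb of each gene, including genes without a prediction model. It needs full regional eQTL statistics, so check today that your download isn't just the significant pairs. Treat H4 above 0.8 as good support and 0.5 to 0.8 as suggestive, and see whether it survives lowering p12 from 1e-5 to 1e-6. Also rerun each GWAS region conditioning on its lead SNP, and only bother with coloc's SuSiE version if a second signal remains and you have suitable LD for both datasets.

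Rank genes supported by both methods first, coloc alone second, and TWAS alone last. Then put the lead SNPs and their proxies at r² above 0.8 through VEP, since expression methods can miss a coding cause. If a peak yields nothing, which is quite possible with public data from mixed breeds, nominate by coding consequence, distance and reproductive function, and label those genes as positional candidates. Should that peak's genotype means look recessive, first retry both tools with recessive-coded GWAS statistics, since additive coding dilutes such signals. The same weights will do, but the gene P values become approximate and need coloc support. That is about two weeks' work for one person, aiming for one to three genes per peak.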